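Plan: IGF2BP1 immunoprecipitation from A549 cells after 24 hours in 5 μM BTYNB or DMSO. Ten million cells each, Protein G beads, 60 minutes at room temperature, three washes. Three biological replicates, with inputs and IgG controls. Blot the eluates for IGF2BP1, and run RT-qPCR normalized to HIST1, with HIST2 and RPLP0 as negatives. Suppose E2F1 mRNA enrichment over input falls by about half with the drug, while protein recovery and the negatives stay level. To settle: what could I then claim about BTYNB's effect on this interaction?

The first thing I'd consider is that a day of BTYNB may lower E2F1 mRNA itself, leaving less to pull down. Measuring enrichment over each sample's own input accounts for that, and level IGF2BP1 recovery rules out a poorer immunoprecipitation. Slower proliferation could also lower histone transcripts, but a change in HIST1 abundance largely cancels between eluate and input. A twofold normalization artefact should also shift your negatives, particularly RPLP0, and they stay level.

Without crosslinking, complexes can exchange RNA during the hour at room temperature, while the drug is diluted away. That would more likely shrink a real difference than create a selective twofold drop, so it mainly limits how precisely you can infer occupancy in living cells.

Provided the DMSO signal is well above IgG, you can claim that 24 hours in 5 μM BTYNB reduces the association of E2F1 mRNA with IGF2BP1 in A549 cells by about half, as measured by RNA immunoprecipitation, and that this isn't explained by less transcript or less recovered protein. This is consistent with BTYNB inhibiting the protein's RNA binding. It doesn't by itself show direct disruption, a twofold change in affinity, or selectivity for E2F1 over other IGF2BP1 targets.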